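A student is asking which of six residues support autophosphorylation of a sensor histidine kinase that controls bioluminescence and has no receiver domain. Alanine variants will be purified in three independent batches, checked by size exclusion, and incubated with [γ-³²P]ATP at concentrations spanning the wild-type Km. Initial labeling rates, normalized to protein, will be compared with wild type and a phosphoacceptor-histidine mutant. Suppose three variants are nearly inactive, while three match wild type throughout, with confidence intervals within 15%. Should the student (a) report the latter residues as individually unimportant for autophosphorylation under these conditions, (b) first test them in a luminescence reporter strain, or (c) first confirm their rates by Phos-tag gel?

Three variants that match wild type within 15% give a bounded result, which is stronger than merely failing to find a difference. What matters is whether a real defect could produce those same numbers.

An endpoint assay could hide a slow enzyme that eventually reaches the same plateau, but these are initial rates. Saturating ATP could hide weakened nucleotide binding, but the concentrations span the Km and the variants match throughout. A contaminating kinase or labeling at another site could supply a constant signal, but that would also appear in the phosphoacceptor mutant, and the nearly inactive variants show that the assay can register a loss. With no receiver domain, there is no internal transfer to an aspartate to blur what the label means. An error in protein amount or an unusually active preparation might offset a defect once, but is unlikely to do so across three independent normalized batches.

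The low rates have a more plausible alternative explanation, since an alanine substitution can disturb structure without removing a catalytic group. Size exclusion argues against aggregation or failed dimerization, although it cannot exclude local changes. That limits mechanistic claims about the inactive variants and has no bearing on the three that work normally. Those three residues might also be redundant with one another or matter under other conditions, but the words "individually" and "under these conditions" already allow for both.

A luminescence strain would add expression, signal sensing, phosphotransfer and phosphatase activity to the readout. A change in light output could be interesting, but it would not overturn a direct measurement of autophosphorylation, and normal output could conceal a kinetic defect. Phos-tag would measure the same reaction again, probably less precisely, with a labile phosphohistidine to preserve during electrophoresis. Its ability to give the phosphorylated fraction is not needed for a comparison of rates. Neither experiment would change the proposed statement, so the student should choose (a) and report the three residues as individually unimportant for autophosphorylation under these conditions, giving the confidence intervals.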